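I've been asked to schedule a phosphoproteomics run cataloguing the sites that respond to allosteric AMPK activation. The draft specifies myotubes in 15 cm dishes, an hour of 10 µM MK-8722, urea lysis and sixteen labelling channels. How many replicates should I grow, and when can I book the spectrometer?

Everything rests on one heavy exposure. If that injures the cells, every replicate will faithfully repeat the injury. I remember a protein fragment used to block axon regrowth that also kills neurons over days, making the block look stronger.

Here the cells survive, but this dose depresses respiration, allowing AMP to activate AMPK as well. My catalogue would be padded with energy-stress sites.

So the first week goes to blots across 0.1–10 µM, with phenformin as the stress reference. I want the least drug that gives strong phospho-ACC and phospho-raptor, probably 1 µM or below, and I'll back off where AMPK phospho-Thr172 climbs. Only then will I book the instrument and grow eight independent drug and vehicle pairs.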